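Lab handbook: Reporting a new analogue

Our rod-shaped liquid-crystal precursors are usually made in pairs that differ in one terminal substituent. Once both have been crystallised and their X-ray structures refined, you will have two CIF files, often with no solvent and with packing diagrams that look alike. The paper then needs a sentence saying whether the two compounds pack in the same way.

1. Run XPac on corresponding core atoms with default tolerances. This finds the periodic arrangements, called constructs, that both crystals share.
2. Check that any 3-D construct includes every molecule. Alternate molecules can repeat in three dimensions by themselves, leaving half the crystal unmatched. Neither a low dissimilarity index nor the absence of solvent excludes this.
3. In Mercury's Crystal Packing Similarity tool, allow molecular differences and start with tolerances of 20% and 20°. Compare 20 molecules, or 30 for our longest rods. The default 15 can fit inside one double layer and match even when the layers stack differently.
4. View the overlay and enlarge it until it extends beyond a double layer, since the count alone cannot guarantee that. Examine borderline mismatches to judge the tolerances.
5. Compare the cells in a common setting. A doubled axis may signal alternation.
6. Write "isostructural" only if the construct includes all molecules and the larger cluster overlays completely. Give the atoms, tolerances, dissimilarity index, number matched and root-mean-square deviation. Otherwise, describe what is shared and what differs.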